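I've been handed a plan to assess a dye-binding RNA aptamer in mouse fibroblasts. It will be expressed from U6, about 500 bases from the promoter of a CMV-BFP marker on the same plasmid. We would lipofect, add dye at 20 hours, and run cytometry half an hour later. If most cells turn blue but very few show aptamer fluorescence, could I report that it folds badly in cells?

That inference takes production of the RNA for granted, although its gene sits close to a powerful promoter for another polymerase. Units that share a plasmid aren't necessarily independent, and one may falter while the other looks fine. Where the DNA settles in the nucleus might explain this, but the mechanism is open.

If CMV is holding U6 back, I would mistake scarce RNA for misfolded RNA and reject a usable aptamer.

With suppressor tRNAs in human cells, a strong Pol II neighbour, tandem or convergent, can leave severalfold fewer cells active, under 2% at 20 hours, while the marker and the brightness of those cells appear normal. I can only suspect that here. The evidence is narrow, and many U6 vectors with markers work adequately.

I'll therefore compare the combined plasmid with a U6-only plasmid, alone and with separate BFP, keeping copies equal and filling with promoterless DNA. A combined version with a dead CMV promoter will distinguish transcription from size. At 12 and 20 hours, I'll record the aptamer-positive share of all live cells apart from brightness. Only if that share stays low without an active neighbour will I pursue folding, starting by confirming that the RNA is present.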